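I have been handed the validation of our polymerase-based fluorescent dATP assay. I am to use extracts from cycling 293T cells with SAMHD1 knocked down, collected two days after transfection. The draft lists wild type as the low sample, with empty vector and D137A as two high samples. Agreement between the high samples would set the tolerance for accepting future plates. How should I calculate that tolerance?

The dATP in each extract reflects what the construct did inside living cells. In this 293T system, overexpressed D137A yields pools below vector but above wild type, despite reports that the purified enzyme is defective. If I count the gap between D137A and vector as assay error, I could build a real biological difference into the tolerance and let bad plates pass. D207N, the catalytic mutant, does not deplete, so it belongs in the second high position.

Since D137A has behaved differently in different hands, I need to place it myself. I will make all four extracts from three independent transfections, harvest at 48 hours and blot each sample for SAMHD1. I will measure dATP by an established method, so that the new assay is not judging itself. Wild type must come out low and D207N level with vector before I interpret anything.

A drop with D137A makes it a depleted sample. No drop, with expression near wild type, means it is undepleted in our conditions. Either way, I will calculate the tolerance from repeated readings of the vector and D207N extracts.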